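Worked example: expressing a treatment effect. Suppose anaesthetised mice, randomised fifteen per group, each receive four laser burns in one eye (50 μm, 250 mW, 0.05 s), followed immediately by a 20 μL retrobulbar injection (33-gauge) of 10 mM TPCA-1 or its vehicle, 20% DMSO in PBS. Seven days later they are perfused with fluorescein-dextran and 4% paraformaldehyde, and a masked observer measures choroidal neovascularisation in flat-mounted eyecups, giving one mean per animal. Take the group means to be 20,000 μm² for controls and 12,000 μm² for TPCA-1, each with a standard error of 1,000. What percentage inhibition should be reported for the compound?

The obvious calculation expresses the reduction in lesion area as a fraction of the control area:

Inhibition = (20,000 − 12,000) / 20,000 × 100 = 40%.

Each animal contributes one value, so the sample size is fifteen per group. The difference of 8,000 μm² has a standard error of √(1,000² + 1,000²), or about 1,400 μm², which puts it more than five standard errors from zero. The ratio of treated to control area is 0.60, with an approximate standard error of 0.60 × √[(1/12)² + (1/20)²] = 0.058. The 95% confidence interval therefore extends roughly 12 percentage points either side of the estimate.

Could the injection itself have distorted the baseline? Needle injury might provoke inflammation, and DMSO can either irritate tissue or dampen inflammatory responses, so the control lesions need not match those of an uninjected eye. To create a false drug effect, however, these influences would have to differ between the groups. Both receive the same needle, volume and DMSO concentration at the same time. If the procedure enlarged all lesions by a tenth, for example, that factor would cancel in the ratio. A fixed addition to both means would shift the percentage, but even 2,000 μm² would only mean that it would otherwise have been 44%, well within the interval. A fine needle placed behind the globe also leaves Bruch's membrane intact, and it is the laser's rupture of that membrane that initiates these lesions.

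The vehicle group is therefore the right baseline, and the calculation holds. Report that **TPCA-1 reduced mean choroidal neovascular area by 40% relative to vehicle at day seven** (approximate 95% confidence interval 28% to 52%; fifteen mice per group).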